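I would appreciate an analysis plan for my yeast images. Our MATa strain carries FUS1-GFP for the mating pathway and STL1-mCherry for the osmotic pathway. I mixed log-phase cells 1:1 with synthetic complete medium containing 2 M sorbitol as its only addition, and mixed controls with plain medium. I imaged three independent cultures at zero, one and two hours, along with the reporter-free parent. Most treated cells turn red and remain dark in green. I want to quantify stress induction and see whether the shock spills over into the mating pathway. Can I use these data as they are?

Yes, you can. Red-only cells are suspect when yeast receive sorbitol together with mating pheromone, because that pairing can kill a substantial fraction and dead cells can fluoresce red. KCl is the better choice for such experiments. Your cultures received no alpha factor, however, and 1 M sorbitol by itself is normally well tolerated. Red without green is the expected response, so keep the sorbitol and analyze the images in the ordinary way.

1. Confirm that exposure and illumination were the same for all samples and that the bright cells do not saturate the detector.

2. Outline cells in the transmitted-light images, so that dim and bright cells have the same chance of inclusion. Apply your usual rules for debris, clumps and poor focus, aiming for several hundred cells per sample.

3. Measure each cell's mean intensity in both channels and subtract the local background. Then subtract the median background-corrected intensity of the reporter-free parent from the matching condition and time.

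4. For each culture and time, calculate stress induction as the median corrected red intensity in sorbitol minus that in plain medium. A difference is safer than a ratio when the baseline is close to zero.

5. Set a positive threshold for each color, such as the 99th percentile of the time-matched untreated reporter cells. Divide the number of cells above it by the number analyzed to obtain the responding fraction.

6. Assess spillover by making the same treated-versus-control comparison in green. Plot green against red for individual cells to see whether a minority responds.

7. Show the three cultures separately and give their mean and spread, treating the culture as the replicate.

If red rises while green stays at control levels, report that sorbitol induced the osmotic reporter with no detectable activation of the mating reporter over two hours.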